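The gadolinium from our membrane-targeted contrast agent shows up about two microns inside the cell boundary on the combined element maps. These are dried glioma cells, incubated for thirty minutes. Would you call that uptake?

Not yet. The map is a projection, so agent on the top or bottom membrane can appear inside the outline, and drying can shift edges by microns. Uptake within thirty minutes is plausible, though, so I'd test it:

1. Compare separate gadolinium and sulfur profiles, since overlay scaling can move apparent boundaries. An even sheet or rim suggests surface binding, while perinuclear spots favour endocytosis.
2. If you scanned the outline first near 5 keV, the beam may have shrunk the cells, making surface gadolinium look internal. This varies between setups, so check the boundary against potassium in the gadolinium scan, and map gadolinium first next time.
3. Incubate at 4 °C and 37 °C for 5, 30 and 120 minutes. Cold suppresses endocytosis, so an unchanged pattern favours binding.
4. Strip surface agent with an acid wash or excess competitor, using the cold cells to confirm removal. Extra gadolinium retained at 37 °C supports uptake.

If it remains ambiguous, use sections or fluorescence tomography. Until then, call it cell-associated gadolinium.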